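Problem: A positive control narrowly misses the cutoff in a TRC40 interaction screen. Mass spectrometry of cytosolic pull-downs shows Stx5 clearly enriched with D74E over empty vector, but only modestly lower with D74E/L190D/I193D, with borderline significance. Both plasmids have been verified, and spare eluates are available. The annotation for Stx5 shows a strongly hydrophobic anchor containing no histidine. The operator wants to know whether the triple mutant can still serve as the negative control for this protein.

The informative detail is that the Stx5 anchor has no histidine. Persistent binding to the aspartate mutant is a concern for anchors with a central histidine, such as those of golgin-84 and giantin. Those call for a lysine mutant, because the altered groove may still accept them. Stx5 is an ordinary client, so keep the existing control and verify the measurement.

Mass spectrometry can show only about a twofold difference for Stx5 even when a blot shows a strong loss. Run the spare eluates and their inputs on a gel, and probe for Stx5 and the bait. Using unsaturated exposures, divide the Stx5 signal by the bait signal, then divide the mutant's ratio by that of D74E.

A clear, reproducible drop supports normal groove binding, and the control can be accepted. If the blot is also unclear, check bait recovery and repeat from freshly ultracentrifuged cytosol without detergent or crosslinker, since membrane carryover can add Stx5 to both samples. No new groove mutant is needed for this protein.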